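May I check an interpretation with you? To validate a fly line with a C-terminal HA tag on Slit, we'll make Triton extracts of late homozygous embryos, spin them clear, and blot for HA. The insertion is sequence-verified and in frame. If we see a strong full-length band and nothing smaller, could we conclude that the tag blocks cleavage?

Many would first suspect a faulty insertion, but your sequencing answers that. My concern is that you are following a single end of the protein in a single fraction. A freed end can have different solubility from the whole molecule and vanish during clearing. If your HA-bearing piece does so, normally processed Slit would look uncut, and you might discard a good line.

That missing band alone can't show blocked cleavage. Even ordinary Slit gives inconsistent results between labs, for no known reason, with the fragment either evident near 80 kDa or scarcely seen until collagenase reveals it near 40 kDa.

Check both regions, and probe for the 150 kDa N-terminal fragment beside untagged embryos. Finding it in your homozygotes would indicate that tagged Slit is cut. Then seek the HA fragment in the pellet, using hot SDS, and in medium from dissociated embryos. To test for matrix retention, compare washed cells after 20 minutes with and without about 0.9 mg/mL type VII collagenase.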